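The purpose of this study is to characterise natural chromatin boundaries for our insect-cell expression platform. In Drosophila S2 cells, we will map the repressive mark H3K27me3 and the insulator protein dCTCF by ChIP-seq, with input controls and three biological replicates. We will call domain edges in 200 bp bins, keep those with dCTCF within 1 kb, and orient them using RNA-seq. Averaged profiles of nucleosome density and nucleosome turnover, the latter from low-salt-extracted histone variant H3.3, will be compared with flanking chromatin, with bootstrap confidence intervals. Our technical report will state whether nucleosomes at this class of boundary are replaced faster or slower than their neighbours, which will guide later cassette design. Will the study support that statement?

The statement concerns a rate of replacement, so I need to know what stands between that rate and the reads being counted. Are the boundaries located well enough? Bins of 200 bp are about one nucleosome wide, and a 1 kb window will blur narrow features without normally reversing a broad difference. Could neighbouring transcription confuse matters? Active genes carry abundant H3.3, but orienting the edges lets the active and repressed flanks be compared separately, so that is manageable.

Which nucleosomes actually reach the H3.3 library? Low salt releases only a minority of nuclease-digested chromatin, favouring accessible, loosely associated particles. The rest stays in the nuclei, including compact chromatin and nucleosomes attached to large protein assemblies. That discarded material can itself be rich in H3.3. Would the loss be equal at boundaries and flanks? I have no reason to think so. These sites are selected for dCTCF, which associates with CP190 and other proteins in poorly soluble complexes, while one flank is Polycomb chromatin. Solubility is likely to change exactly where the comparison is made.

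Could that reverse the answer? Suppose a boundary has twice the H3.3 per nucleosome of its neighbour, but only a tenth is extracted, against four tenths next door. It would appear to have half as much. Dividing by total nucleosome density would not repair this, because the missing quantity is recovery. Replicates would reproduce the bias, and bootstrapping would put narrow intervals around it.

Would recovering all the H3.3 settle things? It would help, but standing abundance reflects both deposition and retention, so it still does not time replacement.

As designed, the study can describe these boundaries and their salt-soluble H3.3, but it cannot support “faster or slower”. I am confident of that ambiguity, though unsure whether the sign would really flip. Before cassette design relies on it, measure turnover with a short time course of newly labelled histones in total solubilised chromatin, normalised to nucleosome occupancy in the same samples.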